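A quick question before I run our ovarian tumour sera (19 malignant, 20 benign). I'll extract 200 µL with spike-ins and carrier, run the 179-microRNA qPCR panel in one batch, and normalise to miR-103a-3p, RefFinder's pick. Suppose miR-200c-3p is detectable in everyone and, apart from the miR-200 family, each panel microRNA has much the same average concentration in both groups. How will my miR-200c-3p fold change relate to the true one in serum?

It should come out close to the true serum fold change, give or take sampling and qPCR noise.

What you calculate is the miR-200c-3p ratio between groups divided by the miR-103a-3p ratio between groups. So my first thought is whether the single reference could be moving. If miR-103a-3p were halved in the malignant sera, you would see an apparent doubling of miR-200c-3p with no real change, and a good RefFinder rank alone wouldn't exclude that. But you have stipulated that everything outside the miR-200 family averages much the same in both groups, and miR-103a-3p is outside that family. The denominator is therefore about one, and it can neither manufacture nor hide an appreciable difference.

The reference will still vary from woman to woman, which adds scatter without favouring either group. Equal serum volumes and a single batch keep the handling comparable, and since miR-200c-3p is detectable in everyone, you have no imputed values distorting the averages.

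I would go ahead as planned. Take each woman's ΔCq as miR-200c-3p minus miR-103a-3p, subtract the benign mean from the malignant mean, and report 2^(−ΔΔCq) with its confidence interval. With amplification efficiencies near 100%, that estimates the ratio of geometric mean serum concentrations, so a ΔΔCq of −2 would mean about fourfold more miR-200c-3p in the malignant group.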